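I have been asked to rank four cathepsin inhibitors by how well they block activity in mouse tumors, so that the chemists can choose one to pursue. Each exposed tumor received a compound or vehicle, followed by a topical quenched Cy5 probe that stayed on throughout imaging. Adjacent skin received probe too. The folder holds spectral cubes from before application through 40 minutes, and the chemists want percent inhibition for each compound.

What would a completely blocked tumor look like? It would still glow, because intact probe emits some light. With a single dye spectrum I would call that surviving activity and underrate the best compounds. Subtracting the first frame could still scramble the ranking if the drops drained differently.

I therefore need to fit intact probe separately, provided its spectrum is distinct. I will take its reference from skin just after application, and the activated reference from a vehicle tumor at peak signal, removing the matching pre-probe autofluorescence from each. These join each animal's autofluorescence and the bare stage in a fixed library for nonnegative unmixing.

Let A be the summed activated weight minus its pre-probe value, divided by treated area and by volume if that varied. At a common time point, percent inhibition is 100 × (1 − A_compound/A_vehicle).

I cannot assume our probe has a usable shift, since the evidence for one is narrow. I will check that the peak-normalized references differ beyond replicate variation and that skin stays low in A, then see whether omitting the intact component changes the order. If separation fails, I will use one dye spectrum with baseline subtraction and flag close rankings as uncertain.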